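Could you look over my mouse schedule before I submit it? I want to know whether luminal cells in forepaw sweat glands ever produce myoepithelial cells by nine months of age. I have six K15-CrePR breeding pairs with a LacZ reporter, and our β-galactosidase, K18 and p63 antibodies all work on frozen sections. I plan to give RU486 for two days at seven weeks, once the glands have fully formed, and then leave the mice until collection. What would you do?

I would keep your endpoint and move the RU486 to postnatal days 5 through 9. K15 appears selective for luminal cells while the gland is forming, but it is active in both coil layers later. At seven weeks, even your two-day pulse will probably mark slow-cycling myoepithelial cells. They survive for months, so you could conclude that luminal cells are bipotent when you had simply labeled both types.

Start by piloting a dose the pups tolerate, given daily on all five days. Assign other whole litters to vehicle and house them separately. Also induce a few adults carrying the same LacZ reporter, which should show label in both layers. Please keep that group, because experience differs between labs and some of the apparent age effect could come from dose or reporter.

Take your baseline paws at day 22. Stain for β-galactosidase, luminal K18 and myoepithelial p63, and assign cells in confocal stacks. For every mouse, divide the number of labeled myoepithelial cells by the total number of labeled coil cells. Carry on if that value is close to zero and luminal labeling is clearly above the vehicle level. If either test fails, revisit the induction before filling cages for nine months. Try a lower dose on the same days for poor specificity, or validate a different luminal driver.

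Next, leave the induced littermates until about day 270 with no more RU486. Collect vehicle mice at that age as well, since recombination without drug could mark either layer during adulthood.

Finally, compare the endpoint with the baseline, keeping separate counts for coil, duct and epidermis. Entertain a fate change only if there is more myoepithelial labeling than initial contamination and leak can account for. If you later switch to tdTomato, repeat the pilot, since it may reveal recombination that LacZ misses.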